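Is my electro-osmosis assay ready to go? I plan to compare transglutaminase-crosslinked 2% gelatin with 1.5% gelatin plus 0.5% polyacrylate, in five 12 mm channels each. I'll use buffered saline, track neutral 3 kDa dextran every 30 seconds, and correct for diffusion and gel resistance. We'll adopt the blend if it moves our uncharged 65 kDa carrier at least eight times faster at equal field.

Your decision concerns one molecule, while your measurement uses another about a twentieth of its mass. It is easy to assume that the mismatch disappears on dividing one material's result by the other's. That works only when both respond to size in the same proportion.

These two can respond in opposite directions, dilute as they are, probably because their pores differ. Between 3 and 70 kDa, apparent mobility can fall by half in gelatin and climb by half with polyacrylate. Your assay could therefore show a fourfold gain when the carrier would enjoy about twelvefold, and you would reject a gel that meets your requirement.

The evidence across labs is inconsistent, so measure this instead of applying a correction. Add 10 and 70 kDa dextrans, with at least three channels per size in each gel, and keep your diffusion and resistance corrections. For each gel, divide the 70 kDa mobility by the 3 kDa mobility. Only if those two quotients agree within error can the small tracer speak for the carrier. Otherwise, apply your eightfold threshold to the 70 kDa results.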